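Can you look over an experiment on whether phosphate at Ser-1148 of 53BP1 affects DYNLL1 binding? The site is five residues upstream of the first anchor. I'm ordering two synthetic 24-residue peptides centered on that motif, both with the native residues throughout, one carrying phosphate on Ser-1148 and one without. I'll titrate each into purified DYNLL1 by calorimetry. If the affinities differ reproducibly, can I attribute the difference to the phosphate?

Yes, you can. The difficulty at this position arises when alanine is used to stand in for unphosphorylated serine. That substitution modestly weakens DYNLL1 binding, probably by changing the strand DYNLL1 holds, so a mutant's defect can't simply be assigned to missing phosphate. Both of your peptides keep the serine. Whatever that residue contributes on its own is already in your baseline, and phosphate is the only variable.

Run the usual comparison:

1. Check the supplier's purity and mass data, and determine both peptide concentrations accurately.
2. Put the peptides and DYNLL1 in the same buffer, with matched pH.
3. Titrate each peptide at the same temperature, and subtract heats of dilution measured by injection into buffer.
4. Fit both with the same binding model, repeat independently, and compare the dissociation constants with their uncertainties.

You don't need an alanine panel or a phosphatase arm for this question. Order the pair as designed, and report any reproducible difference as the effect of Ser-1148 phosphorylation on this peptide's affinity for DYNLL1.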